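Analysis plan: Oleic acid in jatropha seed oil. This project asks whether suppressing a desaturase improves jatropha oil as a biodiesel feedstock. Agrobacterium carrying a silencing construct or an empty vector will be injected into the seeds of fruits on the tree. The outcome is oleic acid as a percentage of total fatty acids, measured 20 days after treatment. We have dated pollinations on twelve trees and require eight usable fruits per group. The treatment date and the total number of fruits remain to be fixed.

The natural first choice is to inject as soon as endosperm appears, so that silencing precedes oil storage. We will not assume that such seeds can reach harvest. In castor, injected young seeds almost all abort within three weeks, and even at the preferred age of about 40 days, when oil synthesis is fastest, half or more are lost. That guidance has a narrow basis, and jatropha needs its own age comparison.

We will therefore dissect spare fruits to locate early, rapid and late oil filling, then inject a pilot batch at each stage, using a dilute suspension and a pressure-release hole. Survival and silencing will be scored at the full 20 days, because earlier counts understate losses. We will adopt the earliest age that yields enough silenced survivors.

Group size will be 8 ÷ (fraction surviving × fraction of survivors silenced). Planning values of 0.4 and 0.5 give 40 fruits, to be revised after the pilot.

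Oleic acid will be compared with empty-vector controls injected at the same age, accounting for tree. We will report abortion by group, because unequal survival can bias the comparison, and note that previously stored oil dilutes any effect.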